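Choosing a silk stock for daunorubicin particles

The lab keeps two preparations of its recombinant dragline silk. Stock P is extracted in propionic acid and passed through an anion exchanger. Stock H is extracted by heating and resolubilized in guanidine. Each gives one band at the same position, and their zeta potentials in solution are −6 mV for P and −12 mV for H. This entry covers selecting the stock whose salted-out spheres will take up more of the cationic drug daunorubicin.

1. Carry both stocks forward. Although H is more negative in solution, P may give spheres with roughly double the negative potential, possibly because extra beta-sheet alters packing.

2. Match protein concentrations, which affect size, and add one volume of each to ten of 2 M potassium phosphate, pH 8.

3. Measure the washed spheres' zeta potential in 10 mM NaCl and examine them by electron microscopy. Base your prediction here, since this is the surface the drug meets. Provisionally favor more negative, porous particles.

4. Confirm the choice, because the supporting evidence covers only one silk with doxorubicin. Leave 1 mg overnight in 1 ml of 25 µg/ml aqueous daunorubicin, then divide the drug mass lost from solution by the sphere mass.

5. Test net-neutral rhodamine B alongside it. Similar dye uptake with unequal drug uptake suggests that charge contributes.

6. If P wins, keep it out of guanidine. Precipitating and redissolving it in guanidine thiocyanate gives smaller, smooth spheres, but their charge and loading would need measuring afresh.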